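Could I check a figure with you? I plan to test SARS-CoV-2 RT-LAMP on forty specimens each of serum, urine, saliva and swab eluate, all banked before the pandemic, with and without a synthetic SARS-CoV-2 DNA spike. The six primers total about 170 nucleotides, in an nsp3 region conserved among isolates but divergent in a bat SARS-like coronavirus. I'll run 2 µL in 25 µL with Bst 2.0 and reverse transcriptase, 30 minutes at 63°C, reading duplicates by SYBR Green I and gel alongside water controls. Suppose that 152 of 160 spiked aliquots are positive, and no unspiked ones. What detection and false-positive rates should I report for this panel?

The divergence from the bat virus catches my eye, since it makes me wonder whether these primers could amplify other coronaviruses, such as MERS or murine hepatitis virus. That seems unlikely, because LAMP needs matches at several closely spaced sites, and those viruses are more distant still. To affect your figures, such a virus would also have to be in these specimens and amplify, which would show up in the unspiked aliquots. Yours are all negative, so cross-reaction isn't contributing to this result, and the positives can be credited to the spike.

Report detection of 152/160, or 95%, with an exact 95% confidence interval of roughly 90 to 98%. The false-positive rate is 0/160, or 0%, with an interval of about 0 to 2.3%, which corresponds to 100% observed specificity on this panel. Describe the first figure as detection of synthetic DNA at your stated copy number, give the counts out of forty for each specimen type, and say how you scored duplicates. Those rates are fine to report.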